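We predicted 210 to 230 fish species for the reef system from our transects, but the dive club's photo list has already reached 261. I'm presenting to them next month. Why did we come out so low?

Most likely your transects and their photos sample different sets of fish. Richness estimators predict only what more of the same sampling would find, and nonparametric ones give a lower bound even for that. Daytime transects miss many cryptic, nocturnal and open-water species, while photographers hunt for rarities in caves, rubble, sand and deeper water.

Their list probably also spans more years and sites, accumulating vagrants and seasonal visitors. It may be somewhat inflated too, by synonyms, misidentifications, or juveniles and colour phases listed as separate species. Finally, your estimate could be low if rare species were dropped or difficult groups lumped before analysis.

If you scaled up with a logseries, your range may also be too narrow. A standard error near √(0.69α), with α the diversity parameter, suggests Fisher's species-count variance, which ignores how little reef you sampled. Recompute it from your counts and areas, including uncertainty in α and in the number unseen.

The quickest test is to match both lists to current names in WoRMS or FishBase, then tag each species that only they have by habitat, depth, date and behaviour, checking doubtful photos. Remove those outside your survey's scope. If the remainder, combined with your list, falls near 210 to 230, your estimate was reasonable for what it covered. If it is still well above, rerun Chao2 on the raw records and report it as a minimum.

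For the talk, present the verified combined list as the known total, and your figure as what transects can detect. Show some of their photos of fish you missed, with credit, and ask for dates and depths on future shots.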